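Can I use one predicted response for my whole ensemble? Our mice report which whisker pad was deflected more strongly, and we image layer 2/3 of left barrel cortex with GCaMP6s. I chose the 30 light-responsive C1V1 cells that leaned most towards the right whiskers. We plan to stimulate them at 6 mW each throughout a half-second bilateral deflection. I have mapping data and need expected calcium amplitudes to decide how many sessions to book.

Use two predictions: the plain sum of the separate responses for cells strongly driven by the right whiskers, and about 0.1 ΔF/F below the sum for untuned or left-preferring cells. Although deflection recruits plenty of inhibition, well-driven cells show little net loss. A shared correction would underpredict exactly the neurons you set out to study.

1. Reclassify your 30, ideally on fresh trials. Get side preference from the right-versus-left area under the ROC curve (AUC). Get responsiveness from 2 × AUC − 1 for deflection versus blank. Expect only around one imaged cell in seven to prefer the contralateral side, and fewer to respond strongly to light too. Your ensemble may well be mostly untuned.

2. Within each class, measure the mean light-only response P and the mean response S to bilateral deflection alone.

3. Forecast P + S for the driven right-preferring class and P + S − D for the others, initially with D = 0.1. If P were 0.50, driven cells with S = 0.15 would reach 0.65, and cells with S = 0.02 would reach just 0.42.

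4. Run a pilot mixing light, deflection, combined and blank trials. With C as the combined response, compute D = P + S − C by class and session.

5. Until that is done, size the experiment assuming D has a standard deviation of roughly 0.1 across target groups. Repeat the power calculation with a smaller D, and book extra time to find tuned targets.

6. Check that D approaches zero as responsiveness rises. Across sessions, C − P should also fall as the whisker response of responsive non-targets grows. Those neighbours are no untouched control, since photostimulation can trim their sensory responses by about a fifth.

The pilot matters because these values have a narrow evidential base and D may depend on P. Redo it if you alter power, timing or indicator.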